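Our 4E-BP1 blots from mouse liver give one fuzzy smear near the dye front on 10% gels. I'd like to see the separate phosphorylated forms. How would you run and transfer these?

Switch to 15% Tris-glycine gels, since 4E-BP1 (15 to 20 kDa) barely leaves the front at 10%. Load 20 to 30 µg and run at 100 V until the 10 kDa marker nears the bottom. A total 4E-BP1 antibody should show about three bands, with the most phosphorylated on top.

Wet transfer to 0.2 µm PVDF at 100 V for 45 to 60 minutes, cold, with 20% methanol and no SDS.

If it still smears, make a detergent-free extract with phosphatase inhibitors, boil for 10 minutes and spin before adding sample buffer. 4E-BP1 stays soluble while most liver proteins precipitate. Fasted and refed livers make good markers for the lower and upper forms.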